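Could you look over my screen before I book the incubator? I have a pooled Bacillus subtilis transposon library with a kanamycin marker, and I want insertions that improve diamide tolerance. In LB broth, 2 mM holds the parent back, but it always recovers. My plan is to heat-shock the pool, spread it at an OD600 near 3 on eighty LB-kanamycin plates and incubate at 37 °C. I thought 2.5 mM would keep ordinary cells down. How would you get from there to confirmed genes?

Hold off on the eighty plates, because at 2.5 mM they will probably all be blank. The useful agar dose may be near 200 µM, and even 400 µM can prevent colonies. Your broth culture probably recovers by consuming the diamide together, whereas diffusion keeps replenishing it around a lone cell. Heat shock and kanamycin may add to the difference. Their contributions are unresolved, so include both in a pilot.

1. Pour LB-kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide. Use them fresh, since heat and light degrade it.
2. Spread 100 µL of undiluted heat-shocked culture on each, exactly as you will for the screen. Also count dilutions on kanamycin alone, because OD can greatly overstate the number of resistant cells.
3. At 40 hours, choose the dose with discrete colonies and no satellites. Expect little margin, as half that dose can let poorly tolerant satellites through. If only the controls grow, reduce the dose. Extending incubation risks spontaneous mutants.
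4. Calculate cells screened as resistant CFU/mL × 0.1 mL × number of plates. This is a ceiling on independent insertions, because some cells are siblings. Use it and the pilot yield to decide whether eighty plates will do.
5. Run the screen, picking at 16, 24 and 40 hours onto diamide-free kanamycin agar.
6. Retest every pick, since most will resemble the parent. Add 10 µL of overnight culture to 200 µL of LB with 2 mM diamide, keeping inocula consistent. Measure time to OD600 0.5 over 30 hours.
7. Put at least three parental wells on each plate. Keep mutants that beat the parental mean by more than one standard deviation, and rank them by mutant time divided by parental time.
8. Map the insertions, build clean deletions and test several doses. Some hits may not hold up.

Those that pass are confirmed for diamide only, so test other oxidants separately.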